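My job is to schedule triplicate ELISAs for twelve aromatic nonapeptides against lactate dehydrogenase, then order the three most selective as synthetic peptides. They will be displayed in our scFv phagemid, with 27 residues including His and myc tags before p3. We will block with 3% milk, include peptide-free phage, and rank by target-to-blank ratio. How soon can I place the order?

The order depends on a ranking in which every candidate carries the same sizeable extension. A shared extension needn't cancel out, because it can create contacts with one partner that it doesn't with another. I remember that mCherry can help a protein fragment form spots in bacteria, probably by pairing it up, although the tag alone stays diffuse.

My peptide-free phage have the same blind spot as that tag-only control. A hydrophobic peptide and a long tagged linker can jointly bind milk-blocked wells, by an unknown mechanism. That would inflate the blank and push a good candidate down my list in all three replicates. I can't predict which of the twelve, if any, would suffer.

So I'll book a round of cloning first. I'll use inverse PCR to remove the tags and any amber codon, leaving three alanines between each peptide and p3. Then I'll titrate long and short versions at matched virion concentrations on target and milk, with both empty vectors. Wherever shortening clears background and spares target binding, I'll use that version for the triplicates, and order only after those.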